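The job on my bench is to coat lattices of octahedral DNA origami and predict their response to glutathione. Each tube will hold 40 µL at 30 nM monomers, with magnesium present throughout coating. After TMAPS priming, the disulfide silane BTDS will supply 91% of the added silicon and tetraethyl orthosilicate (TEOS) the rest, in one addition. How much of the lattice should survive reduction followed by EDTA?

The usual fear is that the crystals will fall apart for lack of salt before they are coated, but they keep their magnesium throughout.

It's tempting to read 91% as almost completely cleavable. Yet that number describes what goes into the tube. Where two ingredients are consumed side by side at different speeds, the earliest solid is enriched in the faster one, and it may be enough to hold everything together.

BTDS is bulky, so TEOS probably gets onto the DNA first and forms a network without disulfides. My prediction is that most or all of the lattice could survive, and we would have spent our crystals on a permanent coat. The kinetics are inferred, and reports from other labs conflict, so I'll test the blend on just one tube.

I can't count on swamping TEOS, because it can set the coat's behaviour with only 9% of the silicon. The other tubes will get BTDS alone, dosed generously because it grows slowly. That means about 1.9 µL undiluted after priming at 4°C, gradual warming to room temperature over eight hours, and overnight shaking.

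I'll split both preparations, give half of each three hours in fresh 10 mM glutathione, wash, and move everything to magnesium-free EDTA buffer for at least three hours. Under the electron microscope, the BTDS-only lattices should be whole if unreduced and disassembled if reduced.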